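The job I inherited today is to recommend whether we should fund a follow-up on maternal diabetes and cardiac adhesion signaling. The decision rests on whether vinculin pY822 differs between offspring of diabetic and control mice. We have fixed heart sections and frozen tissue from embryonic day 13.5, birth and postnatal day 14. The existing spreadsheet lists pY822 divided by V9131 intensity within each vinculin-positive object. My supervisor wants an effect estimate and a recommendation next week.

In fixed developing mouse heart, pY822 and V9131 images report largely different pools of vinculin. The phospho-signal is mainly in cytoplasmic puncta, which V9131 fails to label, possibly because altered folding conceals its epitope. The spreadsheet therefore omits most of what we care about. It could hide a real change in the puncta or present a change in adhesion brightness as a change in phosphorylation. I need new measurements before I recommend anything.

First, I will replace the vinculin objects, because that choice matters most. Alpha-actinin will define the whole cardiomyocyte area, and N-cadherin will define junctions. I will stain spare sections if those markers are missing.

Second, I will make sure the images cover entire cells in high-magnification confocal planes thin enough to resolve puncta. My report will show each channel, the merge, and insets reaching from border to interior.

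Third, I will request newborn Y822F sections, in which authentic puncta should be absent. Failing that, I will use phosphatase and an independent phospho-antibody, and describe the validation as less certain.

Fourth, I will set thresholds on negative controls and take background-subtracted mean pY822 over the whole myocyte area as the main outcome. Mean junctional intensity divided by mean cytoplasmic intensity will tell me separately whether the signal moves. Diabetes might alter its location, so I should measure that. No pixelwise ratio will be labeled as percent phosphorylated.

Fifth, I will compare groups within each age. Controls should be strong at day 13.5, still abundant at birth, and low two weeks later. Uninjured adult heart can provide a dim reference.

Sixth, I will check the age trend and any group difference on denaturing immunoblots, dividing the phospho-band by the total band.

I can then estimate the diabetic-minus-control difference and its uncertainty, treating litters as the independent units. The funding recommendation will rest on that estimate.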